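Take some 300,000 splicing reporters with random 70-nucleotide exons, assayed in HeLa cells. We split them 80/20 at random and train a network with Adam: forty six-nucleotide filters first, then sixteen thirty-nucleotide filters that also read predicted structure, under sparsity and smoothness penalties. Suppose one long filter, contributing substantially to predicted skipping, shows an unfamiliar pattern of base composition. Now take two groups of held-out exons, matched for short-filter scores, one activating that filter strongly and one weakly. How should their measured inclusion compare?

My first thought is that an unfamiliar filter could be an accident of initialization or of the split. Networks can certainly divide the same signal among filters differently from run to run. But this one was trained on about 240,000 exons and retained a substantial contribution despite penalties favouring sparse, smooth solutions. Chance patterns in that much data should be tiny, and a broad compositional feature will occur in many of the 60,000 held-out exons. A different seed might redraw the filter, but it is unlikely to erase the association. Independent random 70-mers also share essentially no close relatives, so a random split by exon leaks little.

Next I wonder whether it merely repeats what the short filters know. Matching on their scores removes most of that overlap, and training them first encourages the long filters to capture what they missed. Another long filter, such as one for hairpins, could correlate with it, but would have to oppose it strongly to cancel a substantial contribution.

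Then I go through the handling. Extraction, reverse transcription, PCR and sequencing can each favour certain compositions, and only the included transcript carries the variable exon. RNA stability could vary with it too. I'd expect modest biases for most short random inserts. More to the point, any such bias would be shared by the training and held-out measurements, so it could affect my explanation of the difference without removing it.

I therefore expect the strongly activating exons to have clearly lower measured inclusion than the matched, weakly activating ones, with overlapping distributions. The gap should be roughly what the model predicts, largest where the short filters imply intermediate inclusion and compressed near 0 or 100%. That would show that the pattern carries real additional predictive information. Establishing a splicing mechanism would then take targeted mutations and an independent readout.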